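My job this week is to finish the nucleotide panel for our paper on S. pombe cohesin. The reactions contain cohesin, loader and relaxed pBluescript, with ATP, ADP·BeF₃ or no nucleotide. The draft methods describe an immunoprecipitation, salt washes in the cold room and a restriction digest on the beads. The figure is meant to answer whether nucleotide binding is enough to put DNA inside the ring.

As drafted, this could say yes for the wrong reason. With the analog, cohesin and loader close around DNA in an intermediate that precedes ring entry. That enclosure withstands cold salt and lets cut DNA slide out, so the digest cannot expose it. Prolonged warmth in high salt dismantles it, whereas DNA loaded through hydrolysis mostly stays bound.

I will stop and capture cold in 750 mM NaCl, then wash once at 750 mM and three times at 500 mM, all without nucleotide. Next comes the essential addition: half of each sample spends a full hour at 32°C in 500 mM NaCl, with the remainder on ice. I cannot assume a few minutes will do. After collecting supernatants, I will wash in cold high salt, rinse at about 100 mM and elute.

The figure will show warm-retained DNA over input, doubled for the split, beside the no-nucleotide background. Cold values will be labeled total entrapment. I will check that cohesin remains bound and released plasmid is intact, and move the digest to after warming.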